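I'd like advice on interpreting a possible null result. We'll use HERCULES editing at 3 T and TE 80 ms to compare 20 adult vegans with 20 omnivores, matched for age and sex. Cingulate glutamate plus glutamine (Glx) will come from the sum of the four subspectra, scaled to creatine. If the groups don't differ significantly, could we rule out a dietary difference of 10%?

An age imbalance could mask an effect, but your matching takes care of that.

My concern is that the conclusion rests on how precisely you can measure a diminished signal in a congested spectrum. Collecting more data reduces random noise, yet probably does much less for uncertainty over which overlapping component owns the signal. The resulting scatter makes real differences easy to miss.

Your Glx will have decayed and dephased for 80 ms, and adding subspectra retains its neighbours. If that raises the coefficient of variation (CV) to 22%, you'd need about 16 × (22/10)², or nearly 80 per group, for 80% power. With 20, you could wrongly dismiss an effect of diet.

In the related HERMES sequence, adult sum-spectrum Glx can be more variable than GABA-difference Glx and can depend on linewidth. Neither reliably ranks people like short-TE PRESS, so no scale factor makes them substitutes. Findings differ between labs, and for HERCULES this is only a suspicion.

To settle it, acquire short-TE PRESS in the same voxel and designate it primary. While still blinded, compare the CVs and linewidth correlations of all three estimates, and require a consistency intraclass correlation above about 0.75 before letting an edited estimate replace PRESS. Then report the linewidth-adjusted group difference, and rule out 10% only if its confidence interval excludes that much in either direction.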